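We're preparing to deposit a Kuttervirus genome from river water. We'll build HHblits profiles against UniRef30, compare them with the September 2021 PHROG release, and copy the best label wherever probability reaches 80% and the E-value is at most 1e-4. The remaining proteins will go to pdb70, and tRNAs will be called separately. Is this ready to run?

Notice that anything receiving a name leaves your pipeline unexamined. Cutoffs guard against false matches, but a true match to a misnamed family passes them easily.

If your phage carries phrog_800, you would deposit it as "terminase small subunit", which is probably wrong. In Kuttervirus, it lies far from the usual terminase pair, among nucleotide metabolism genes, and matches deoxynucleoside kinase structures.

Amend the plan first. Send labelled proteins to pdb70 too, considering hits above 80% probability and below an E-value of 1e-3 with good coverage. Scan for duplicated single roles, and read the surrounding genes. When all three contradict a label, overrule even the strongest family hit. If phrog_800 fits that pattern and the small subunit beside the large one is present, submit it as "putative deoxynucleoside kinase", noting the original label, release and evidence.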